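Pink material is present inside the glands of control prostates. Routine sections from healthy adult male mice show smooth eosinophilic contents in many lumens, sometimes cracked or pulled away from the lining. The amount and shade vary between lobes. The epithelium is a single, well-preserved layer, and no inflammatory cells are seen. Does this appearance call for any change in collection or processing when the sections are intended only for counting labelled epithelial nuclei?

No change is needed. The pink material is normal prostatic secretion, which differs in amount and shade between lobes and commonly cracks or shrinks away from the lining during processing. An intact single layer of epithelium without inflammation is just what you want in controls.

Go ahead and count, comparing like lobes and expressing labelled nuclei as a percentage of all epithelial nuclei. Around 500 to 1,000 per lobe per mouse is usual, with more for a rare label such as Ki67.

Secretion can pick up chromogen or autofluoresce, so score only signal over a counterstained nucleus, and mask the lumens if you use automated counting.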